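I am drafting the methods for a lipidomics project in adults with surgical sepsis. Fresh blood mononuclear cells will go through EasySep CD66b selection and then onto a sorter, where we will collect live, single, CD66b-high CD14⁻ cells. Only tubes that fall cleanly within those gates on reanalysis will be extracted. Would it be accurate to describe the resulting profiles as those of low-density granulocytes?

Yes, that description fits. Naming becomes a problem when the EasySep CD66b product from fresh mononuclear cells of adults with surgical sepsis is analyzed directly, because it contains CD66b-low CD14⁺ monocytic cells as well as granulocytes. Your magnetic step only feeds the sorter. Collecting CD66b-high CD14⁻ events leaves that monocytic population behind, and your planned reanalysis already confirms what enters the extraction.

List the sorting gates in your methods, extract the lipids as planned, and report the profiles as coming from low-density granulocytes.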